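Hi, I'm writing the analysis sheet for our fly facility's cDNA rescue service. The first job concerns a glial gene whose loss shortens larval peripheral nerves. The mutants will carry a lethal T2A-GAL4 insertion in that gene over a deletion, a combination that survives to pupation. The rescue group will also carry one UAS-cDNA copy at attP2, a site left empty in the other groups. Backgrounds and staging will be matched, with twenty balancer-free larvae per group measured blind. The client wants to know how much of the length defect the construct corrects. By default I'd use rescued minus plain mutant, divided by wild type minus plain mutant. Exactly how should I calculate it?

Your ratio would mislead if the plain mutant were the wrong baseline, meaning that rescued larvae differed from it for some reason besides the construct. The usual culprit is a driver present only in the rescue group. Here GAL4 comes from the mutant allele itself, so both groups carry the same driver and deletion, and any effects of those are already in the baseline. Both also carry attP2, and backgrounds and staging are matched.

Selective survival could distort the comparison if only the healthiest mutants reached dissection, but this combination survives to pupation, so that is unlikely to matter in larvae. Excluding balancers keeps heterozygotes out of the mutant groups.

The UAS transgene might express a little without GAL4, or be driven above the normal level. Either would matter for a claim about where or how much of the protein is required. Your client is asking how much of the defect the construct corrects, however, and correction by either route still counts. Extra control genotypes would not change that number.

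The remaining concern is statistical. Nerves from one larva are not independent, and a ratio becomes unstable when its denominator is small relative to the noise. With an established shortening phenotype and twenty larvae per group, instability is unlikely, and an ordinary confidence interval will reveal it.

Your default therefore carries little risk of misleading the client, and I would use it. Average the same defined nerves within each larva, then average those values within each group. Percentage correction is 100 × (rescued mean − mutant mean) / (wild-type mean − mutant mean). For a 95% interval, resample whole larvae within each of the three groups, recalculate the entire ratio several thousand times using the same resampled mutant mean above and below the line, and take the 2.5th and 97.5th percentiles. Report the estimate and interval alongside the three group means, leaving any value below 0% or above 100% as calculated.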